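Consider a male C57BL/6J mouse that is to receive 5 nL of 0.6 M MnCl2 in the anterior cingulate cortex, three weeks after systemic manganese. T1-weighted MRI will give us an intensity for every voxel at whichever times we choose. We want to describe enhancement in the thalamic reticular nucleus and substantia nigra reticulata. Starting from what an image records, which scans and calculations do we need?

Manganese brightens tissue by shortening T1. Enhancement therefore reflects the manganese present during the scan, which is what has arrived minus what has left. A late image can stand in for earlier ones only where signal holds or grows.

The nigra meets that condition between 6 h and 24 h. The reticular nucleus does not, as it enhances by 6 h and then fades. Dwindling supply from the injection site is one possible reason, but the argument doesn't depend on it.

Detecting a direction of change takes two delayed measurements, and quantifying enhancement takes a reference. This leads to one workable schedule: before injection, 30 min, 6 h and 24 h.

Let S(t) be the mean of a 0.3 mm cube in one target on one side, after alignment and intensity normalization. Define R(t) = S(t)/S(30 min) and D = R(24 h) − R(6 h). A D below zero by more than measurement scatter indicates fading, although two points cannot locate the peak. Intensity can fall while enhanced volume holds, so volume is reported separately.

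Since one of our targets fades, we acquire both delayed scans and report both ratios.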